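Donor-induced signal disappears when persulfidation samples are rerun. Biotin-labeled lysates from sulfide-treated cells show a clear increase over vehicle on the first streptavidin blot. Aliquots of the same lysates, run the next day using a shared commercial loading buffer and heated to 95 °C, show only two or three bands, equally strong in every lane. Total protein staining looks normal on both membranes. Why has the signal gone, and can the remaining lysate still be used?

The shared buffer almost certainly contains DTT or mercaptoethanol. Biotin attaches to persulfides through a disulfide, so reduction releases it. The surviving bands are probably endogenous biotinylated carboxylases, near 75 and 130 kDa.

The remaining lysate should be usable if it never met that buffer, but aliquots already boiled in it cannot be rescued.

1. Make fresh, nonreducing SDS loading buffer, and warm samples at 37 °C for 10 minutes.
2. Run vehicle and treated lysates with and without 50 mM DTT, leaving empty lanes between the sets because reductant diffuses. Signal that returns only without DTT confirms the explanation.
3. If both sets remain blank, suspect cleavage during storage and label fresh lysate, then freeze single-use aliquots at −80 °C.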